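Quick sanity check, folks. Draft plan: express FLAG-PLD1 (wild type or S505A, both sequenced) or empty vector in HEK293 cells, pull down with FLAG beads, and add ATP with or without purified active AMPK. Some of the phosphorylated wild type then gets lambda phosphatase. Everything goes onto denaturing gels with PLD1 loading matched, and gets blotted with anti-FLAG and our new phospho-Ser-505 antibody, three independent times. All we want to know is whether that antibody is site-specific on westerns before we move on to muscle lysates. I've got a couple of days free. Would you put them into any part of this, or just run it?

A band on the phospho-antibody blot shows binding to something at that molecular weight in the pulldown. Calling it phospho-Ser-505 requires that the protein is PLD1, that binding needs phosphate, and that the relevant phosphate is on residue 505.

The empty-vector lanes address identity, since a bead contaminant or a component of the AMPK preparation would appear there too. Anti-FLAG locates PLD1, and matched loading prevents a poorly expressed mutant from masquerading as a lost epitope. Denaturing gels separate associated proteins and make altered folding an unlikely explanation for differences in binding.

Loss of signal in S505A would be ambiguous alone, because an antibody to the unmodified sequence might also need that serine. Lambda phosphatase closes this gap by removing phosphate while leaving the sequence intact. Conversely, phosphatase sensitivity alone could reflect binding to any phosphorylated site, but AMPK-treated S505A retains the other sites and would expose such cross-reactivity. The mutation could conceivably affect phosphorylation elsewhere, but that is a remote explanation for an antibody raised against this very site. Sequencing has already settled the identity of the constructs.

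Too little phosphorylation could leave nothing to detect, which supplying active AMPK and ATP makes less likely. Basal phosphorylation in HEK293 cells might reduce the contrast with and without kinase, but the mutant and phosphatase comparisons would still be readable. A blank blot or incomplete dephosphorylation would be visibly inconclusive and would not falsely validate the antibody, so advance testing would save little.

Muscle lysates will contain less PLD1 and many more potential cross-reacting proteins. That is a question about performance in the tissue, which belongs to the next stage and would not be answered by elaborating these pulldowns.

A band in phosphorylated wild type that disappears with both S505A and phosphatase, is absent from empty vector and recurs in three experiments would support site specificity on westerns. Each step in that inference already has its control, so the spare days are not needed for additions. Just run it.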